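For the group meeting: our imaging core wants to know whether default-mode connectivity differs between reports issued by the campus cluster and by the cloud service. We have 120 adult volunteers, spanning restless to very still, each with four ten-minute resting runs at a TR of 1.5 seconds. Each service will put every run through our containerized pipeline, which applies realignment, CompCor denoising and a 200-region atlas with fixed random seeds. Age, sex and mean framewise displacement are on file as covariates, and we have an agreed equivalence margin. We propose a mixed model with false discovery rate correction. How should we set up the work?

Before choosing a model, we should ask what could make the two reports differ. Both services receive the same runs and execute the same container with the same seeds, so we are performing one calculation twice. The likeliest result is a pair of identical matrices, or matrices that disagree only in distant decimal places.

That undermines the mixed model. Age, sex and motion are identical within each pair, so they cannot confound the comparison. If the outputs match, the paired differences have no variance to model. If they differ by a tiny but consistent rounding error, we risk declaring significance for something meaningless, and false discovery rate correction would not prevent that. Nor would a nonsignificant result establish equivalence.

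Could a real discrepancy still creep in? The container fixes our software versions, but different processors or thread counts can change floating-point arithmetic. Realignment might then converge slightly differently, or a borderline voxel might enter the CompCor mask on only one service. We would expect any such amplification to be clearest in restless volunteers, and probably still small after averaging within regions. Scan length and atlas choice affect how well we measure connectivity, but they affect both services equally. How much of the data do we need in order to see a discrepancy of that kind? A borderline voxel might tip differently in only an occasional run, so agreement in a handful of volunteers would say little about the rest. We already have 120 people spanning the motion range and an automated pipeline, so we should use them all. The restless volunteers can stay without further adjustment, because both services receive exactly the same head movements. Any extra disagreement in their runs would be a real difference between the services.

We will process all 480 runs on both services as proposed. For each default-mode measure, we will take cloud minus cluster within each run and fit an intercept with a random effect for volunteer. We will declare equivalence if the 90% confidence interval lies inside the agreed margin, and show the largest absolute difference beside it so that averaging cannot hide a bad run. If every difference is zero, we will simply report that the outputs match.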